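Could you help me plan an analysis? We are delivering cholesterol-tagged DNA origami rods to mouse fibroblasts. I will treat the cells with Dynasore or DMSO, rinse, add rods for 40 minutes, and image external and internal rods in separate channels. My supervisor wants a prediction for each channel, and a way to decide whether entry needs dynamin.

Predict that both channels will dim. Inhibitor pretreatment can reduce attachment even through cholesterol, so fewer rods inside may partly reflect fewer rods bound. Subtract background, then divide each channel's signal per cell by its DMSO value. An internal ratio well below the surface ratio suggests impaired entry, whereas similar ratios could mean lost attachment alone. Because uptake need not track binding proportionally, also give DMSO cells lower rod doses and compare uptake at matched surface signal before invoking dynamin. The evidence comes from another cell type and shape, so let your surface channel test the prediction.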